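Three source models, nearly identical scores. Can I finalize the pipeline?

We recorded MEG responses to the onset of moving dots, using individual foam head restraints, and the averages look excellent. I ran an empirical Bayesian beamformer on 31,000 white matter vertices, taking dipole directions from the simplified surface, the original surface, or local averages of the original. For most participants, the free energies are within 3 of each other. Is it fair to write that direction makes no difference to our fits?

Accepted answer: Not yet, because you have tried three versions of almost the same direction. Both refinements typically stay about 10° from the simplified white normals, while the smallest difference MEG can pick up is approximately 15°. A tie is what you should expect.

Add a fourth model using link vectors. For every white vertex w, find the corresponding pial vertex p and set the dipole to (p − w)/‖p − w‖, still located at w. Both reduced surfaces must keep the same original vertices and share their faces. Links tilt roughly 25° away from white normals, and this is the substitution that usually raises model evidence, plausibly because columns don't always leave the white matter at right angles.

Before running it, calculate atan2(‖a × b‖, a · b) at each vertex for baseline direction a and candidate b, with both pointing outward. A mean well under 15° predicts another tie.

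Then make new lead fields, refit the same data, and tally participants who gain more than 3 separately from those who lose more than 3. Use random-effects model comparison for the group. The angles I've quoted aren't widely replicated, so let that comparison decide your wording.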